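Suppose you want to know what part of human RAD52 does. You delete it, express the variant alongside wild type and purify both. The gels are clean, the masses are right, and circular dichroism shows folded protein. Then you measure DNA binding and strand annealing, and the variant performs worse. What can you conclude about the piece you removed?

You can conclude little until you know how the subunits assembled. Those quality checks are blind to whether a RAD52 ring is open or closed. Closure can cost roughly tenfold in ssDNA affinity and abolish stimulation by RPA, and C-terminal deletions can make it more common. You may simply have changed the mixture.

So put each preparation through a high-resolution cation exchanger with a salt gradient, and identify the peaks by electron microscopy. Look for yourselves, because laboratories disagree, and sometimes everything is closed. Then assay like against like, ideally open against open, before giving those residues a job.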